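When is one particle really one? I've been reading that purified lentiviral vectors can stick together in plain buffer, probably by their envelope sugars. Light scattering takes each cluster for a single particle and returns a diameter several times that of a virus.

Sorted mouse white blood cells raise the same doubt. Many supposedly single cells yield haemoglobin RNA when sequenced, probably from a red cell that slipped into the same well. In both cases, extra members show up as more material in what is still logged as one object.

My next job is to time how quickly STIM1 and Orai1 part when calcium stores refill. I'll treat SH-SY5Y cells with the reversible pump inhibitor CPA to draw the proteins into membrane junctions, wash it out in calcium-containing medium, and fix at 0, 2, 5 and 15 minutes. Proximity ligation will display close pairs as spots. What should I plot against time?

My starting point has many units sharing small sites, and an unresolved group counts as one until its last member leaves. Each spot might be my vector cluster or shared well. If junctions empty gradually, spots could shrink well before they vanish, and a count would make separation look late or absent.

Depletion can enlarge these spots without adding any, though merging is unproven and other labs get higher counts. Whether refilling shrinks them is something I must find out.

First I'll run resting and fully depleted cells in independent pilots, measuring count, mean spot area and integrated intensity. Amplification time and threshold will be identical within each experiment, and large spots will stay unsplit. I'll choose the most reproducible discriminator before collecting the time course. If that is area, I'll label the axis as a relative index of proximity.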